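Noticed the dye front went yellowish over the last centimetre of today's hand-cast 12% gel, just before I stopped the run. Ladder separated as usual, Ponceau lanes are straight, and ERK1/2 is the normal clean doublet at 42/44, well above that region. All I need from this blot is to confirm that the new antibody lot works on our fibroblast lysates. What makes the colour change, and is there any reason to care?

There's no reason to care here. Bromophenol blue is a pH indicator that turns from blue to yellow between about pH 4.6 and 3, so the front probably met a locally acidic patch near the bottom, usually from buffer becoming depleted late in the run.

Your ERK had already resolved well above it, and a clean 42/44 doublet with a normal ladder and straight lanes shows that the new lot works. Note the lot number and dilution, and carry on.

If the yellowing recurs higher up or bands start to distort, make fresh running buffer without adjusting its pH, and check that your resolving gel Tris is pH 8.8.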